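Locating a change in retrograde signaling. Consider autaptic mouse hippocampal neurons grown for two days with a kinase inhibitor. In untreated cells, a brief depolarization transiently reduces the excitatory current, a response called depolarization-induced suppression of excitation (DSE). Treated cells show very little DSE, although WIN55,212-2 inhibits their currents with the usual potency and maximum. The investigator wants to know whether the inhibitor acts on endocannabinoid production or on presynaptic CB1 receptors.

Test 2-AG and the partial agonist THC before declaring CB1 intact. WIN is so efficacious that its curve, including the EC50, can look normal despite a loss that nearly abolishes DSE. The likely explanation is receptor reserve: WIN needs few receptors, whereas a partial agonist needs most of them.

Begin with 2-AG at roughly 0.1–10 µM in treated and control sister cultures. Supplying it directly takes synthesis out of the question. Expect a control EC50 around 0.4 µM, and extend the range until both curves level off. Next apply THC at roughly 0.01–1 µM. Stimulate at 0.1 Hz, since higher rates diminish inhibition by partial agonists, and run WIN at that rate for comparison.

Express inhibition as 100 × (1 − drug amplitude/baseline amplitude). Fit logistic curves and compare EC50s and maxima. Where responses are too small to fit, use two-way ANOVA over the shared concentrations.

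If 2-AG has lost effect, repeat a submaximal concentration after blocking its breakdown with 1 µM JZL184. Longer-lasting DSE verifies the block, and a surviving deficit argues against faster degradation. Then ask whether other Gi/o-coupled receptors are affected by probing adenosine A1 receptors with the partial agonist capadenoson at 30 nM and the full agonist cyclopentyladenosine at 10 nM.

Diminished 2-AG and THC responses mean impaired CB1 signaling, however normal WIN appears. Reduced DSE with all three responses preserved points toward endocannabinoid supply.

Describe any deficit as reduced function. Reserve is an inference, and simple receptor loss should also move WIN's curve rightward, so ligand-specific coupling changes remain possible. Examine inhibitory synapses separately, as they can carry far more CB1 and may be spared. Support for this approach is thin and laboratories report mixed results, so verify the pattern by repeating the three-agonist comparison in fresh cultures.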